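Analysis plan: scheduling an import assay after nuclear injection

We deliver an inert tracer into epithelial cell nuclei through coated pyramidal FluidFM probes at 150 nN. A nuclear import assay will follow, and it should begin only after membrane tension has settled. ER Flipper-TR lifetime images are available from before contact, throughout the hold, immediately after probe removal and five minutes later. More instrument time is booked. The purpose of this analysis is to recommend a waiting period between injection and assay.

The waiting period will not be derived from a decay starting at the indented value. Removing a pyramid from deep in the nucleus appears to impose fresh stress, raising envelope and ER lifetimes further, even with antifouling coating or without injection. Slow recovery cannot produce an increase, and a simple decay fit could schedule the assay while cells are still disturbed.

1. We will segment the envelope, ER and contact site separately. We will use the long lifetime from a two-exponential reconvolution, with the short component fixed within each image.

2. For every cell and region, we will calculate loading as indented lifetime minus baseline, and withdrawal as the first lifetime after retraction minus the last in contact. Positive withdrawal values will not be fitted as passive relaxation.

3. The booked sessions will add sharpened cylinders of similar stiffness, with a 1 µm aperture and a 50° bevel. These load the cell more locally and should leave lifetime level or slightly lower on removal. We will adopt them if this holds and delivery is adequate.

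4. A force series at 1 µm/s will locate puncture, expected around 10–50 nN for cylinders and 50–100 nN for pyramids. We will treat 150 nN as penetrating.

5. Hold duration and retraction speed will stay fixed. Images lasting 18–40 seconds will cover the existing time points, with extra frames continuing until lifetime settles.

6. A withdrawal rise will count as probable added stress only if it exceeds drift in untouched cells and creep in cells held for the same total time. The dye reports lipid packing, so a mechanical cause remains an inference.

7. For each probe shape, the recommended wait will run from retraction until envelope and ER changes from baseline stay within the range of untouched cells.

Support for the rise is limited to one cell line on one setup, so its size and duration will come from our own pilot.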